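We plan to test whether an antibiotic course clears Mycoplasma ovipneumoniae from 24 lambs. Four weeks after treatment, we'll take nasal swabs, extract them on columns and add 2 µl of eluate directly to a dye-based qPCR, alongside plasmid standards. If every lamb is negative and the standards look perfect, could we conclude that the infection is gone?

**Best answer:** No, because your controls are cleaner than your samples. Whatever travels with a sample can hinder the detecting enzyme while the standards run freely. Blood glutathione assays can likewise read low after solvent extraction, probably because traces of solvent slow their enzyme.

Your swabs bring mucus, debris and host DNA, and columns don't reliably remove the inhibition, so infected lambs could look cured.

Diluting sheep nasal extracts 1:10 can reveal several times more positives. Run every extract both neat and at 1:10, accepting either well if its melt peak is correct. Even diluted nasal extracts can miss most carriers, so for a question about clearance, swab the nasopharynx, which gives more target, less background DNA and less inhibition. Test those extracts at both strengths too.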